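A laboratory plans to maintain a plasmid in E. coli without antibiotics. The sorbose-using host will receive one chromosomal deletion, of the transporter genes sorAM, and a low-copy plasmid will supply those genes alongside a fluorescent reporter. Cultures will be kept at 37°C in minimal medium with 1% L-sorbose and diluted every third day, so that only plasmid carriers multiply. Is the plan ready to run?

The scheme treats one component as the only way to reach an outcome. Where a second way exists, the outcome persists and is credited to the wrong source. Non-replicating HIV particles offer an example: when only lightly permeabilised, they make DNA without a normally required stabilising molecule, perhaps because residual membrane steadies their cores.

In this culture, growth would be credited to the plasmid, although the host retains its sorbose enzymes and several related importers. Cells that shed the plasmid could keep multiplying.

The plan needs changing, because a sorAM mutant can grow on 1% sorbose, probably through other phosphotransferase systems. Deleting the reductase gene sorE abolishes that growth, so remove sorE in frame and put it on the plasmid. As this is known from just one strain, incubate washed cells on sorbose for 72 hours, with parent and no-carbon controls. The empty host should fail, and the plasmid should rescue it. Finally, grow the empty host in broth with and without sorbose, to learn whether the sugar inhibits it as well as failing to feed it.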